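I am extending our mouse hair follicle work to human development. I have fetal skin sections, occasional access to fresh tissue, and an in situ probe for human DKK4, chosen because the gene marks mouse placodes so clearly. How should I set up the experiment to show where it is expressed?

Expect no detectable DKK4 in uncultured human placodes, even with positive RT-PCR and other WNT targets present. Staining for it alone would leave an uninterpretable blank, so locate placodes with EDAR. Validate the probe on human explants cultured on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Include vehicle controls, which should stain weakly. Evidence is limited, so report native DKK4 as below detection only if stimulated explants stain. Otherwise, troubleshoot the probe and stimulation.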